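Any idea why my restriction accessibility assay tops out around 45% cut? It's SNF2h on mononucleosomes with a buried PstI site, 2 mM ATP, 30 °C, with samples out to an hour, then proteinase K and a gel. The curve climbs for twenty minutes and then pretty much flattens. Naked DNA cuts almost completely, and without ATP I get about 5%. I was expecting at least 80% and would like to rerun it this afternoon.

Most likely something runs down by twenty minutes: SNF2h loses activity, ADP builds up, or PstI fades. The other main possibility is that about half your nucleosomes cannot be remodeled or cut.

Make this afternoon's run the test. Take one reaction to 25 minutes, split it, and add buffer alone, fresh SNF2h, fresh ATP with equimolar magnesium, or fresh PstI. Follow each for another 30 minutes.

If SNF2h restarts it, use enzyme in excess over nucleosomes, add 0.1 mg/ml BSA, and try 25 °C. If ATP does, add regeneration with about 3 mM phosphoenolpyruvate and 20 U/ml pyruvate kinase. If PstI does, raise it to around 2 U/µl, watching the glycerol. Cutting naked DNA takes far less PstI than catching a briefly exposed site, so that control does not clear it. In every tube, use neutralized ATP and about 5 mM MgCl2, since 2 mM ATP binds nearly its own concentration of magnesium.

If nothing restarts it, check the nucleosomes on a native gel for aggregates, excess histones or multiple positions, and repurify or reassemble if needed. Check the design too: SNF2h needs flanking DNA, ideally 40 to 60 bp, and tends to center nucleosomes, so the site may remain largely covered after sliding.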